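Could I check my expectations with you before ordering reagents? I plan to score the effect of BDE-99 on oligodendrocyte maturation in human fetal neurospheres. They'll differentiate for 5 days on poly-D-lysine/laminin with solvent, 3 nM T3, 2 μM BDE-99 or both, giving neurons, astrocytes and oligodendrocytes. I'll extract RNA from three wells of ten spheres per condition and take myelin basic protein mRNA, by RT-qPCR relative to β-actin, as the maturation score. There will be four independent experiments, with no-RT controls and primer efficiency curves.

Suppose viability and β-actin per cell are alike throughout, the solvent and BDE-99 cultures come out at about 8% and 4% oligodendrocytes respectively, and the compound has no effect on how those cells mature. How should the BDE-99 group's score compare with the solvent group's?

It helps to follow where each transcript comes from. Myelin basic protein (MBP) mRNA comes essentially from oligodendrocytes, whereas β-actin comes from every cell in the well. Your ratio is therefore proportional to the fraction of cells that are oligodendrocytes multiplied by the average MBP expression in each one.

That would matter little if the fraction barely moved, but yours falls from 8% to 4%. With maturation and β-actin per cell unchanged, the same amount of reference RNA comes with half as much MBP message. To cancel this, each remaining oligodendrocyte would have to double its expression, which your supposition excludes. No-RT controls and efficiency curves won't reveal the problem, because the PCR is accurately reporting what is in the lysate.

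You should expect the BDE-99 score to be about half the solvent score, or roughly one cycle higher in ΔCt, despite entirely normal maturation. Before ordering, I'd add an O4 antibody and a nuclear stain for sister wells in every condition and experiment, then divide relative MBP expression by the oligodendrocyte fraction. Here that gives 0.5 divided by 0.5, or 1, correctly showing no change per oligodendrocyte. Apply the same correction to the T3 and combined groups, since T3 can alter both number and maturation. Co-staining for MBP within O4-positive cells would give you a direct check.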